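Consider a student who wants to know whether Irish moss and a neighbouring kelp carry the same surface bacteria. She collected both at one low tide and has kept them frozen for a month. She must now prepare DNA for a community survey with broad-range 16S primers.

Chloroplasts carry 16S genes too, but they lie inside host cells, whereas the biofilm lies outside. Swabbing breaches those cells. She should therefore shake thawed pieces in sterile phosphate-buffered saline with detergent and enzymes (1% BFR Peroxyvir, two hours, 25 °C, 180 rpm). Fifteen minutes at 300 × g removes debris, and spinning the supernatant for ten minutes at 10,000 × g and 4 °C collects bacteria. Bead-free extraction tends to limit chloroplast carryover, and for kelp, purity outweighs yield. Evidence is narrow, so triplicate pilots should check each host's chloroplast fraction.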